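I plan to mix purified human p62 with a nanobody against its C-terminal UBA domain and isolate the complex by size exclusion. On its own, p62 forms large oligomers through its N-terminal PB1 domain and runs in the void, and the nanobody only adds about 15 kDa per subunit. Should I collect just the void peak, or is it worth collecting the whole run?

Collect the whole run. A UBA nanobody can break up p62 oligomers despite binding far from PB1, so a void-only collection could miss your complex. This is known for one ubiquitin-competitive nanobody, which moves human p62 close to the assembly-defective K7A/D69A mutant by an unknown mechanism. Yours may differ.

Run p62 alone, nanobody alone, the mixture and that mutant, then examine the fractions on gels, ruling out precipitation and proteolysis. Intact p62 eluting later means disruption, while nanobody-bound p62 in the void means large assemblies survive. Pool only after seeing the gels.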